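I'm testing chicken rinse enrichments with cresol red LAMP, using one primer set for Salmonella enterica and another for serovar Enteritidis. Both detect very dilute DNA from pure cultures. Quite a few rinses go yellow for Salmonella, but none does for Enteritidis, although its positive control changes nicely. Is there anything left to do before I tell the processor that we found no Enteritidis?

Yes, retest those Salmonella-positive extracts for Enteritidis by qPCR or buffered LAMP. In rinse extract, the serovar primers might make DNA but too little acid to change the dye. Your control, pure-culture dilutions and species results cannot exclude that.

Next, add a tenfold dilution series of your control strain to negative rinses, in replicate, and enrich normally. Score both targets by colour, gel and the independent assay. Ladders from unchanged tubes expose missed amplification. Keep confirming negatives for whichever target is less sensitive by colour, and label any you cannot retest as unconfirmed.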